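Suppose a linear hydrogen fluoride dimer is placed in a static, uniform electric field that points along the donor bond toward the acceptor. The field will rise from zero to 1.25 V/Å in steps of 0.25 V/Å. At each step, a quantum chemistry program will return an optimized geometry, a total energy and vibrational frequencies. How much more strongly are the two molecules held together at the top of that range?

Begin with what each output represents. The optimized length locates the bottom of an energy well, whereas strength concerns its depth. A well can deepen without moving, and this one does: binding grows above about 0.5 V/Å, mainly through electrostatics and a growing share of induction, while the length stays nearly flat to about 2 V/Å. We therefore need energies.

A lone molecule that aligns and relaxes in field F is stabilized by an amount S(F):

E_monomer(F) = E_monomer(0) − S(F).

Bringing two such molecules together lowers their energy further by the binding energy D(F):

E_dimer(F) = 2E_monomer(0) − 2S(F) − D(F).

Subtracting this from the energy of two zero-field monomers gives D(F) + 2S(F), which credits the bond with stabilization that needs no partner. Using monomers in the same field cancels that term:

D(F) = 2E_monomer(F) − E_dimer(F).

The procedure follows from this result.

1. At all six fields, optimize the dimer and a free monomer with its dipole along the field. CCSD/aug-cc-pVTZ is workable for geometries and harmonic frequencies.

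2. Calculate CCSD(T) energies, extrapolate them to the complete basis set limit, and form D(F).

3. Since the free monomers were relaxed, D includes any cost of deforming and reorienting them. At zero and 1.25 V/Å, repeat the subtraction with same-field monomers frozen in the geometries and orientations they have in the dimer. This gives the interaction energy. If it follows D, then D suffices. Otherwise, report D for overall stability and the interaction energy for the contact.

4. An isolated molecule's stretch also red-shifts in an aligned field, so subtract its shift from the donor's, measuring both from zero field. See whether the remainder follows the energies. Use this only as support, because near 0.5 V/Å the donor red-shifts while binding barely changes.

5. Report D(F) as the strength at each field, and give D(1.25) − D(0) as the gain.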